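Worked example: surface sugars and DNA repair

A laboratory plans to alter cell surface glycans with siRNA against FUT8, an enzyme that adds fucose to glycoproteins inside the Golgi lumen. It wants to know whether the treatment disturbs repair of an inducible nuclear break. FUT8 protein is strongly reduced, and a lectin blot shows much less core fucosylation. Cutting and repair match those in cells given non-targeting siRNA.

Whole-cell blots can overstate depletion when a protein works at the break itself, where a few surviving molecules may be enough. Such proteins must be tracked at the site throughout repair. FUT8, however, works in the Golgi, so it has no occupancy at the break to measure. The western and lectin blots are the appropriate validation. Compare the repair curves across independent transfections, give the difference with its confidence interval, and report that the knockdown reduced core fucosylation without detectably changing repair.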